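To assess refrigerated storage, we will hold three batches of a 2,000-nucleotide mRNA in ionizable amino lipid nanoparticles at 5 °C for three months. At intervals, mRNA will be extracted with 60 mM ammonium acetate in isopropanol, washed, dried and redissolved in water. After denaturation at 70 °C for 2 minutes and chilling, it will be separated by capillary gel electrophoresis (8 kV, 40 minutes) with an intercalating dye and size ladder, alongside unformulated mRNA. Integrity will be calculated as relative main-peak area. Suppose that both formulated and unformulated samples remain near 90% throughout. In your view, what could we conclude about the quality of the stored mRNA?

A steady main peak shows that the mRNA has undergone little strand cleavage. The question is whether it could be damaged while keeping its length, and in this formulation it could.

Ionizable amino lipids can oxidise and hydrolyse to reactive aldehydes, which attach covalently to nucleobases during storage, including at 5 °C. Even one such adduct may prevent a transcript from being translated properly. It adds only several hundred daltons to a molecule of roughly 650,000, or about 0.1%, which capillary gel electrophoresis cannot resolve. Modified molecules would precipitate with the rest and be counted in the main peak. Agreement with the unformulated control offers no reassurance, because the samples would look alike whether or not adducts had formed.

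We could therefore conclude that about 90% of the recovered mRNA remains full length, but not that it remains chemically intact or active. Before claiming three months of stability, test the stored batches by ion-pair reversed-phase HPLC, where lipid adducts elute late, and measure protein expression in cells.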